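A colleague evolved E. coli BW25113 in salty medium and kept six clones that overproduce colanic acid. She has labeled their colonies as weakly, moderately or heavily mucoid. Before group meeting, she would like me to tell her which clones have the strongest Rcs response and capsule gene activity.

Reading her labels as low, medium and high expression is customary, but it confuses releasing polymer with switching on its genes. One of her "weak" clones might be the most active, with its capsule fastened to the cell surface. For the meeting, my honest answer is that these plates cannot order them.

Afterward, I will culture the clones and ancestor in her plate recipe without agar, at her temperature, and take exponential and stationary samples. I must avoid tipping the interesting cells into the waste. If a trial spin (3,300 × g, 10 minutes) leaves them suspended, RNA will come from uncentrifuged broth. Diluting the sample and adding ancestral cells will help me tell a cell-bound effect from thick medium.

My ranking will use RT-qPCR: each clone's ratio of *wza* to 16S rRNA, divided by the ancestor's ratio. I will repeat that calculation for *rprA*.

I should also tell her that the evidence on anchoring is thin. Her heavily mucoid clones might still come first, and the transcripts will show whether they do.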